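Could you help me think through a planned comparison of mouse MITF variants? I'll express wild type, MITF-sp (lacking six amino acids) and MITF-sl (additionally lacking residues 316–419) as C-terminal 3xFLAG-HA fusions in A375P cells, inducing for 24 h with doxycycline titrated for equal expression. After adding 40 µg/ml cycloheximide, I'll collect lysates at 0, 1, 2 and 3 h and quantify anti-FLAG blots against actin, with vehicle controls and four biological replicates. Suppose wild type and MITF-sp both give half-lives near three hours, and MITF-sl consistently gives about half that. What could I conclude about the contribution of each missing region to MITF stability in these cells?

Your chase suits these rates. A three-hour half-life leaves about 79%, 63% and 50% at one, two and three hours, while a 1.5-hour half-life leaves 63%, 40% and 25%. That separation is measurable on an unsaturated blot. Cycloheximide at this dose acts within minutes, and actin will barely decay.

The tag deserves a thought, because truncation places it beside a different sequence. To explain the result, it would have to add a degradation route as fast as the entire normal one, roughly 0.23 per hour, only in MITF-sl. All three proteins end in the same few dozen tag residues, so any degron at the extreme terminus is shared. A junction effect is possible, but much less likely than an effect of removing 104 residues.

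Equal starting levels also mean that MITF-sl must be made about twice as fast. That shouldn't overload degradation, since one induced transcription factor is a small part of proteasome traffic, and saturation would tend to lengthen its half-life rather than shorten it.

You could conclude that the six amino acids have no appreciable effect on stability, although a small change would escape this chase. Residues 316–419 help stabilize MITF, with their loss roughly doubling turnover relative to MITF-sp, the appropriate matched comparison. This applies to the tagged proteins in A375P cells and to the deletion in the background lacking the six residues. It leaves open whether the region protects MITF directly or through localization or binding partners.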